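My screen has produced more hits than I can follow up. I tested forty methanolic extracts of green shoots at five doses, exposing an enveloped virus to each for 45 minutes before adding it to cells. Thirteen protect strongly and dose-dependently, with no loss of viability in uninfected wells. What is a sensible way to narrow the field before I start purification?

First ask how much protection comes from pheophorbide A. Most green extracts contain this chlorophyll product, and a trace can create a convincing hit even when incubation is dark. Measure it by HPLC at 650 nm with a standard. Assay the pure pigment alongside your extracts, and use its curve to predict protection from the amount each dose delivers. Pursue hits whose observed protection clears that prediction beyond experimental uncertainty, using doses where the prediction is well below 100%. The effect has not held uniformly across labs, so verify it on your own plates.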